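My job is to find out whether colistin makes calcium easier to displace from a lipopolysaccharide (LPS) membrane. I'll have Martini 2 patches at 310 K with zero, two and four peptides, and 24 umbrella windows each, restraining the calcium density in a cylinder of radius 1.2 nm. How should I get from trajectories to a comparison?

I'm controlling one variable and trusting everything around it to stay comparable. Yet a bias can push its surroundings into another physical state, and if the systems cross over at different points, matching coordinate values no longer means matching material.

Martini 2 LPS does this. Calcium depletion can freeze the sugars, ions and water, and more colistin means freezing at milder depletion. That may steepen my four-peptide profile enough to suggest that colistin secures calcium when it really loosens it. Frozen windows could still look converged.

So mobility comes before profiles. For each window, I'll average separate lateral density maps of calcium, LPS core and headgroup water over the final microsecond, and compute the lipid A phosphates' root mean square fluctuation over the same interval. Sharp spots, with fluctuations below those of the unbiased, peptide-free patch, will mark freezing. I'll compare profiles only where all three loadings stay mobile, or report that displacement and freezing can't be separated.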